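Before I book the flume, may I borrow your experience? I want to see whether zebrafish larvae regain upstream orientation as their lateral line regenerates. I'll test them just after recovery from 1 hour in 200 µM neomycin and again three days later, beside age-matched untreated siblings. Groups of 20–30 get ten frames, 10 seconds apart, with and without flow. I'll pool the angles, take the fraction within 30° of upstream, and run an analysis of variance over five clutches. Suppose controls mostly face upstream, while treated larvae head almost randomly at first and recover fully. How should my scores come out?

Your score measures how often heads point into a 60° sector, whatever put them there. Randomly oriented larvae land in that sector 60/360 of the time, so complete loss of orientation reads as about 0.17. That assumes you distinguish head from tail, since scoring only the body axis would raise chance to about 0.33.

Could something else supply the signal? Larvae can orient by seeing the surroundings slip past or by touching the floor, which could hide a lateral line deficit. However, those cues would have to keep treated larvae facing upstream, and you are supposing that they head almost randomly. Infrared imaging in darkness is a sensible way to favour that outcome. Likewise, a chamber that lined fish up by itself would show in your no-flow frames.

Could neomycin simply leave them too sluggish to orient? That would need a substantial motor impairment, whereas this brief exposure mainly kills the exposed neuromast hair cells and largely spares the inner ear and swimming. Hair cells are mostly replaced within three days, so your timing fits. Your age-matched siblings account for any improvement with development: without recovery, treated larvae would stay below them at the second test.

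I would expect the scores to show the pattern you hope for. Without flow, every group should sit near 0.17. With flow, controls should score well above that on both days, roughly 0.5 to 0.8 depending on how tightly they align. Treated larvae should score roughly 0.17 to 0.25 at first, then match their siblings three days later. With one pooled fraction per clutch and condition, the analysis should show a treatment by day interaction under flow, or a three-way interaction if you include flow as a factor. A difference that large should be clear with five clutches, so I would book the flume.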